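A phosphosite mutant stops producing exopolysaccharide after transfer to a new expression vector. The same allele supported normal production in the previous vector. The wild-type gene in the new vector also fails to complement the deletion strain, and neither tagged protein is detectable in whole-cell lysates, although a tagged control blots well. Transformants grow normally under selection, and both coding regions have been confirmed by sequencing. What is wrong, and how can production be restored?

The new vector is almost certainly failing to express the gene. Wild type fails too and the allele worked before, so the phosphosite mutation isn't responsible. The quickest way to restore production is to return both alleles to the previous vector.

If you need the new one, these are the likely faults, in order:

- The promoter may be inactive in your host or uninduced. A T7 promoter needs T7 polymerase, for example, and glucose represses arabinose promoters. Check the requirements and titrate the inducer, or move over the promoter that worked.
- Translation may not be starting properly. Correct coding sequences don't exclude a missing or badly spaced ribosome binding site, a reversed insert, or an out-of-frame tag. Restore the old leader, with the binding site about 5 to 9 bases before the start codon.
- A new tag or linker may destabilize the protein. Move it to the other end or test an untagged version for complementation.

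Get whole-plasmid sequencing first and compare everything from promoter to terminator with the old construct. If that looks right, run RT-qPCR with a no-RT control. Little transcript points toward the promoter, while plenty points to translation or stability. If this is a membrane protein, also blot a sample warmed to 37°C, because boiling can aggregate it. Confirm that wild type complements before retesting the mutant.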